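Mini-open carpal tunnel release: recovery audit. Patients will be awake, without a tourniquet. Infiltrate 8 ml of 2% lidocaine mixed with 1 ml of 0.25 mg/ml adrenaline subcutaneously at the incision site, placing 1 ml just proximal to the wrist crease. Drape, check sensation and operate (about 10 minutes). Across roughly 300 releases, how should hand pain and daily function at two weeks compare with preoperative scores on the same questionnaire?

Average hand pain should be clearly lower at two weeks than before surgery, while daily function should show a smaller and more variable gain. Dividing the transverse carpal ligament relieves pressure on the median nerve immediately, so night pain and tingling often settle within days. Function lags because the wound and the heel of the palm are still tender and grip is temporarily weaker. Some patients, particularly manual workers, will score the same or worse on heavy tasks, and longstanding numbness or thenar weakness may take months to improve or may persist.

The adrenaline works out at about 1:36,000, stronger than the usual 1:100,000. To affect these scores it would have to cause lasting ischaemic injury, which is very unlikely in the well-perfused palm, where vasoconstriction wears off within hours. The 160 mg of lidocaine is within ordinary adult limits and will also be long gone.

Report paired changes in pain and function separately, treating two weeks as an early point in a recovery that continues for several months.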